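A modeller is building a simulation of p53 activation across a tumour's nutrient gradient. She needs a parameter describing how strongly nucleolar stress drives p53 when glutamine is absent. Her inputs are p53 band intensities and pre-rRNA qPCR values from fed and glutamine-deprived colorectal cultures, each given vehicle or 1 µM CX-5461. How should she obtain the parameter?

Let depletion be D = 1 − (treated pre-rRNA/same-medium vehicle pre-rRNA). Depletion frees uL5 and uL18 to inhibit MDM2, so approximate the p53 increase as P = gD, where g is her parameter.

Without glutamine, 1 µM can give D ≈ 0, although both proteins are still made. Then P ≈ 0 whatever g is, and these data cannot establish weak coupling.

She must therefore titrate in deprived medium until D is clearly positive, then calculate g = P/D. About 10 µM can restore both responses, but she should verify that in her cultures and check for DNA damage. The rescue may not extend to tumours.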